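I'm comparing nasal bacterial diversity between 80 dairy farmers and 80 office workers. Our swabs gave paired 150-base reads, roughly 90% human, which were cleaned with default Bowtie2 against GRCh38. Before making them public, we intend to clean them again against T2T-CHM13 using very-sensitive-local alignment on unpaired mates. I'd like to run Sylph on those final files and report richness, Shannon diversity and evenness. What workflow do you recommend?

Plan for that second pass to cut richness by roughly two-thirds, although the reads have been cleaned already. Rare species go first, so Bray-Curtis dissimilarity can stay small, and viral simulations can show almost no loss. You need to measure the effect on your own swabs.

1. Preserve the input reads under controlled access.

2. Build two versions against T2T-CHM13, one with default end-to-end alignment and one with `--very-sensitive-local` and mates unpaired. Keep a pair only if both mates survive.

3. Run Sylph identically on both and calculate each swab's loss as 1 − (sensitive count / default count). This is the central check. Compare Shannon diversity, which tends to fall, and evenness, which tends to rise.

4. Find consistently depleted species with a model that has filter as a fixed effect and swab as a random effect.

5. Compare estimated average nucleotide identity for surviving species. A fall hints that bacterial reads were removed, and a rise hints that human interference was. This is only a heuristic. Examine several species, because limited evidence suggests low-GC genomes suffer more.

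6. For important lost species, align discarded reads to the bacterial and human genomes. Full-length matches spread over the bacterial genome point to real loss, while better human matches point to a false call. Both are plausible, and neither count is established as correct.

7. Compare farmers with office workers under each filter, report both sets of results, and say whether your conclusion holds in both. Reprocess any public comparison data to match.

8. Deposit the sensitive T2T-CHM13 version, because default GRCh38 cleaning can leave enough human reads to reveal sex. Finding nothing on a rerun with the same settings and reference does not prove anonymity.

The expected drop rests on one body site and one profiler, and the separate roles of the preset and unpaired alignment are unknown. Quote the loss you obtain in step 3.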